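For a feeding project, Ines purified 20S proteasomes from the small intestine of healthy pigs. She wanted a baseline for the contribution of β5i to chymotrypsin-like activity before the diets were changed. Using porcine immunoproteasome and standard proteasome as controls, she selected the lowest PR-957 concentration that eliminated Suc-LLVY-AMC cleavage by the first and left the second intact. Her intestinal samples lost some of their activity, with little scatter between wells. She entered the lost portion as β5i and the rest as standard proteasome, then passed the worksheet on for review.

Readings like these arise as the sum of several kinds of particle, each inhibited to its own degree. Besides the two that Ines used as controls, gut tissue may contain double intermediates (β1i–β2–β5i) and single intermediates (β1–β2–β5i). The single intermediate needs the most PR-957 of the β5i forms. A dose just sufficient for immunoproteasome can leave it partly active, so her worksheet may have moved real β5i activity into the standard column. Tight replicates cannot reveal this, since every well shares the bias.

The evidence for this difference is thin and comes from engineered human cells. She should test it with porcine material as follows.

1. She should add both intermediates to her controls, giving priority to the single one. It can be purified from standard-proteasome pig cells that strongly overexpress β5i, with complete loss of β5 confirmed by mass spectrometry.
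2. She should expose all controls and samples to about 10 nM through 10 µM PR-957, with equal enzyme concentrations and pre-incubation times, and compute I = 1 − treated rate/vehicle rate.
3. She should work where the single intermediate is fully blocked and standard proteasome is spared. If those conditions never coincide, she should take the widest gap between their curves. Simply adding more drug could inhibit β5 and reverse the error.
4. Assuming additive activities, she should evaluate f = (I_sample − I_standard)/(I_reference − I_standard) twice. Immunoproteasome supplies the low end of the range, and the single intermediate supplies the high end.
5. If she cannot get the single intermediate, she should use the highest dose that spares standard proteasome and report a minimum share. Activity that keeps declining after immunoproteasome is blocked, but before standard proteasome responds, would suggest intermediates.
6. She should immunodeplete β5i and see whether resistant activity drops.

Meanwhile, her second column should read "standard proteasome and possibly incompletely inhibited single intermediate." Neither column measures particle numbers.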